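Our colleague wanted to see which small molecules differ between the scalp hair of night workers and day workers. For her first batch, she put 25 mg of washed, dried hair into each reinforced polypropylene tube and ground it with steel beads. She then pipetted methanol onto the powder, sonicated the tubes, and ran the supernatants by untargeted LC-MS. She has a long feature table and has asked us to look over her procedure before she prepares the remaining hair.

Move the dry powder, without the beads, into a clean, tared tube before adding any methanol. Steel beads scratch plastic during grinding, and methanol draws contaminants from the damaged wall, even in reinforced tubes. These raise the background and can suppress hair signals, which blank filtering cannot bring back. Do not scrape or rinse out the residue. Weigh what you transferred and divide each feature's intensity by that mass instead of the original 25 mg, which corrects for the loss. Prepare the first batch again from spare hair so that all samples are comparable.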